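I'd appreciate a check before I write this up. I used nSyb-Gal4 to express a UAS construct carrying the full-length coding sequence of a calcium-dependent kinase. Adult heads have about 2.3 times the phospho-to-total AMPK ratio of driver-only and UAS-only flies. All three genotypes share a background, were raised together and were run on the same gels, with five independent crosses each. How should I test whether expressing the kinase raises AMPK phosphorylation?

Head phospho-AMPK can climb two- to threefold simply because neurons express an RNAi hairpin, which is why knockdowns need a driven non-targeting hairpin for comparison. Your construct encodes a protein and makes no hairpin, so your existing controls are appropriate.

Use each cross as a replicate and analyze the log phospho-to-total ratios, accounting for gel. Compare the expressing flies with each parental control, and report both fold changes with confidence intervals. If both intervals lie above one, report that expressing the kinase in neurons raises AMPK phosphorylation in heads.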